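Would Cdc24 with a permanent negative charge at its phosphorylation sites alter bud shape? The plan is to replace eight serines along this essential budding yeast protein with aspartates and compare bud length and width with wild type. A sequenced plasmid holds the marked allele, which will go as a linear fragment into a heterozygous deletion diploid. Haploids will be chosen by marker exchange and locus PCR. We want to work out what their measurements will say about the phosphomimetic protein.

Bud measurements arise from the allele in the measured cells, and that allele is the product of transformation, recombination and sporulation. Plasmid sequencing comes before all three. Marker exchange and PCR come later, but report only the marker's location. None of these observations establishes eight aspartates in the haploid.

The gap is real: multisite CDC24 integrants can pass these checks yet give haploids with wild-type sequence at one or both of the two sites nearest the 5′ end.

It follows that you must sequence the entire allele from each haploid's genomic DNA and match it to the construct before comparing buds. If losses persist, transform the diploid with the allele on a centromeric plasmid, sporulate, and recover deletion haploids carrying it. Use wild-type CDC24 on that vector as the comparator, since locus and copy number change.

Is this sure to work? You can rely on sequencing to show which aspartates are present. The plasmid is a workable route, but it is not known to keep substitutions better, so sequence those haploids too. Whichever route you take, measure buds in strains with all eight confirmed.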